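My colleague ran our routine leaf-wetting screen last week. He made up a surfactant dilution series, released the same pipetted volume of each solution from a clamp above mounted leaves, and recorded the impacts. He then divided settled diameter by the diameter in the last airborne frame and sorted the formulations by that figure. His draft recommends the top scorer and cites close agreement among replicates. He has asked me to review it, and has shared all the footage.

Redo the ranking using wetted area before circulating the draft. Choose one time at which all footprints have settled and outline them from above. If there is only side footage, use A = πD²/4 and state that it assumes circular patches. Volume and height were held constant, so the areas can be compared directly.

The present score treats everything inside the airborne outline as liquid. Surfactant solutions can leave a pipette carrying bubbles, and the concentrated ones tend to do so more often. Their denominators then grow, which can push the best spreader down the table. Close replicates offer no protection against an error that is systematic.

If a unitless figure is wanted, use √(4A/π)/Dₗ, with Dₗ = (6V/π)^(1/3) calculated from the dispensed volume.

The bubble effect has not been established across surfactants, so check it here. Plot airborne diameter, bubble frequency, area and the original score against concentration. Where droplets are oversized without visible bubbles, weigh a batch to verify delivery. Finally, repeat the ranking on bubble-free droplets, since bubbly ones can burst as films and wet extra leaf.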